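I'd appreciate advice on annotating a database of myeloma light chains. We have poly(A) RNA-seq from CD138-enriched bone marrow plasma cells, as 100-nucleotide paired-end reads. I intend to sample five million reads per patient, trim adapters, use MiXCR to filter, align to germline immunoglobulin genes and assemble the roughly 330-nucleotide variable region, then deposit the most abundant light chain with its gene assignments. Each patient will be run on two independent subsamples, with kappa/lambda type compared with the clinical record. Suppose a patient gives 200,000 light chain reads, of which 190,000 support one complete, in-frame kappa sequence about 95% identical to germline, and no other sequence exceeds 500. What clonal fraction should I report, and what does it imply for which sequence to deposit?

Because your reads are shorter than the variable region and the reference is germline, assembly could conceivably join unrelated fragments or miss somatic mutations. Both subsamples would share such a bias, and kappa/lambda agreement would not expose it. Here, though, 190,000 reads give coverage roughly in the tens of thousands, which overwhelms random errors, and each competitor is at least 380-fold rarer, making a chimeric consensus very unlikely. About 5% divergence is ordinary somatic hypermutation and aligns readily, and the consensus bases come from your reads.

The other consideration is that myeloma and normal plasma cells need not express equal amounts of light chain RNA, so read share does not translate directly into cell share. That affects how you label the fraction, but a bias would need to be hundreds of fold to change which sequence ranks first.

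Report a clonal fraction of 95% (190,000/200,000), defined as the share of light chain reads. The remaining 5%, with no sequence above 0.25%, fits polyclonal background and minor error variants. Deposit the dominant, complete, in-frame kappa sequence with its V and J assignments as the patient's myeloma light chain, once your planned subsample and clinical checks agree.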